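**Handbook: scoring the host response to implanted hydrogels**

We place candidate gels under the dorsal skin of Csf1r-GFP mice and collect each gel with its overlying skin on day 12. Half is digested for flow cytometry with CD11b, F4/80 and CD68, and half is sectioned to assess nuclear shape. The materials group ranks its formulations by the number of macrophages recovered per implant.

In inflamed mouse skin, Ly6G+ cells that are probably not monocyte-derived can express Csf1r-GFP, F4/80 and CD68 while looking mononuclear. They can also accumulate after monocytes, so neither these features nor a late harvest secures a macrophage count.

1. Add Ly6C and Ly6G antibodies, because this split matters most. Choose clone 1A8 for Ly6G, since anti-Gr-1 binds both antigens.
2. Gate CD11b+ singlets lacking CD19, CD90 and NK1.1. This removes lymphocytes and doublets that mimic mixed phenotypes.
3. Separate Ly6G+ from Ly6G− cells before reading the macrophage markers against fluorescence-minus-one controls, since both groups may be positive.
4. Rank gels using only Ly6G− cells bearing those markers. The whole Ly6G− fraction is an upper bound, as it can contain eosinophils and dendritic cells.
5. Check doubtful populations in separate CX3CR1-GFP mice, where absent signal argues against monocyte origin.

This phenotype is known from infected skin, and its frequency around sterile implants is uncertain. Stain a pilot set for each gel. If Ly6G+ cells are rare, the usual scoring stands.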